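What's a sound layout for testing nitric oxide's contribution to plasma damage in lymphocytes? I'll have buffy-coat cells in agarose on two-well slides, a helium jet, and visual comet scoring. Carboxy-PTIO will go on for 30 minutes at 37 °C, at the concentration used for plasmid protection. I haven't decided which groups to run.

Best answer: You are testing a cause by adding something to block it, and that addition is a treatment in its own right. Cells may react badly to a chemical that leaves purified material intact. If your scavenger breaks lymphocyte DNA, a simple with-and-without comparison under the jet will understate nitric oxide's contribution or erase it.

Carboxy-PTIO can do this, reaching roughly 60% damage with no exposure at all. Reports from other cell systems disagree, so begin by checking it on unexposed slides under your exact incubation, with solvent, buffer and positive controls. If it scores above buffer, reduce the dose or time and verify plasmid protection again, or choose another scavenger. Once the baseline is clean, run scavenger and vehicle at zero and several nonsaturating exposures, in three or more independent experiments. Protection should appear as a normal starting score followed by a shallower rise.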